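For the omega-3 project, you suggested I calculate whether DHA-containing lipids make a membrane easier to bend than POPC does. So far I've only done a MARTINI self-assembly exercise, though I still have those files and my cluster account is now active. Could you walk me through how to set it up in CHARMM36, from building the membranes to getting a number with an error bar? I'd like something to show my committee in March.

I'd compare pure POPC with SDPC (18:0/22:6 PC), getting the bending modulus, kappa, from lipid orientation fluctuations, which works in smaller boxes than height analysis needs. Build afresh, since that's easier than converting your MARTINI files.

In CHARMM-GUI Membrane Builder, make three independent bilayers of each lipid, with 324 lipids per leaflet and about 45 waters per lipid. Choose CHARMM36, 303 K and GROMACS output. Run the supplied minimization and six equilibration stages, then use the production file, keeping its 2 fs step, CHARMM TIP3P water, PME, 1.0 to 1.2 nm force switch and semi-isotropic coupling at 1 bar. Leave dispersion correction off.

Aim for 500 ns per replica, saving every 50 ps and discarding roughly the first 100 ns. At 50 to 100 ns per GPU per day, that's 30 to 60 GPU days altogether, but benchmark first. Check that the area per lipid levels off, near 0.65 nm² for POPC and 0.70 nm² for SDPC.

For analysis, follow Levine and colleagues (JACS, 2014). Using MDAnalysis, make the lipids whole and define a unit vector from each head region to the midpoint of its tail ends. Grid each leaflet's vectors, take half the difference between leaflets, and Fourier transform. With the paper's normalization, the longitudinal power is kT/(kappa q²), so plot 1/(q² × power) against wavenumber q and average the low-q plateau to get kappa in kT. Test this on POPC first, expecting about 30 kT. Without a clear plateau, try real-space splay analysis on the same trajectories.

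Report each lipid's mean and standard error across replicas, since frames are correlated, and a Welch 95% confidence interval for the difference. I'd expect SDPC to be softer. Aim to finish the runs by early February, leaving time to extend them. If the queue is slow, 128-lipid patches with splay analysis would give your committee a reasonable preliminary comparison.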